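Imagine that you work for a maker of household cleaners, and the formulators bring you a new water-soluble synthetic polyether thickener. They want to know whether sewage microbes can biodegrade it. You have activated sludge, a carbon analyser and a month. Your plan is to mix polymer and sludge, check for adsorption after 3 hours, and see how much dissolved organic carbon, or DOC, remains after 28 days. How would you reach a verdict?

Ask what your analyser sees. It sees carbon in solution, so any way out of solution looks like success, and your 3-hour sample says nothing about next week. In urban sludge, a soluble sulfonated polyester can pass that check and lose over 70% of its DOC with only about a third biodegraded by oxygen uptake. For your polyether, assume neither that gap nor agreement. Measure oxygen and DOC in the same set of bottles.

First, aerate the sludge overnight and wash it by three centrifugations, each at 6,000 RCF for 15 minutes. Suspend it in pH 7.2 mineral medium. The working range is 100–500 mg/L solids, but start near 100 to keep the blank low. Add thickener to give 2.5–4 mg solids per mg DOC.

Next, fill sealed pressure-sensor bottles fitted with NaOH traps. The traps absorb carbon dioxide, so falling pressure tracks oxygen use. Leave enough headspace oxygen for the thickener plus 1–1.3 mg per mg solids. Include duplicates, blanks, a reference such as benzoate, and toxicity controls. Incubate in darkness at 22–25 °C for 28 days. Measure DOC at the beginning and end, after spinning at 6,400 RCF for 15 minutes and filtering at 0.45 μm.

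Then check the run. The reference must reach 60% within 14 days, blanks must use no more than 150 mg O₂/L, and replicate relative standard deviation must be at most 20%. Final pH must be 6.0–8.5, and the leak and sulfite checks must pass.

Finally, subtract blank uptake from test uptake and divide by the thickener's theoretical or measured chemical oxygen demand. If that falls short despite high DOC loss, confirm that oxygen wasn't limiting and call the excess removal without demonstrated mineralization. You tell the formulators it biodegrades when the oxygen figure reaches 60%.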